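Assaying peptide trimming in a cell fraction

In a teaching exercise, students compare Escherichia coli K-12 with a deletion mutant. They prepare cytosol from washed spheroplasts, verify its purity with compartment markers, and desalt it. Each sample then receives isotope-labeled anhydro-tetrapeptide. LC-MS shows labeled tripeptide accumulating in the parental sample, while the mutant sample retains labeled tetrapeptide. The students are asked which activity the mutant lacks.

The mutant lacks cytoplasmic L,D-carboxypeptidase activity. A cell's own turnover fragments would not establish this, since they reflect wall composition and can also shift when a periplasmic L,D-transpeptidase is lost. Here both cytosols received identical labeled substrate, so differences between the walls cannot explain the labeled product.

Proceed with the standard calculation. Plot the amount of labeled tripeptide against time, take the initial slope, subtract the slope of a blank without extract, and divide by the mass of protein. Report this specific activity for each strain.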